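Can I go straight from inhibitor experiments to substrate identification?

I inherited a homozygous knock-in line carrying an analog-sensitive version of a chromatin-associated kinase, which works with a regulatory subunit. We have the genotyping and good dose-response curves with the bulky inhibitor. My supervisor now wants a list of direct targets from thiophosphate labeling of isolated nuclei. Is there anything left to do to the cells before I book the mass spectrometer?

Express a tagged copy of the analog-sensitive kinase on top of the knock-in before you harvest. Check by immunoblot that you have more kinase, and immunoprecipitate the tag to make sure the regulatory subunit comes with it.

Your curves show that the inhibitor works. They cannot tell you whether the native amount of enzyme will deposit enough thiophosphate in nuclei. If it does not, you get a short list that can lack even the best-established substrate. Scarce enzyme or already phosphorylated sites could be responsible, and extra kinase is the first remedy to try.

It may lengthen the list severalfold, although how widely that holds is unknown. To find out for your cells, label nuclei with and without the added copy, alkylate aliquots with p-nitrobenzyl mesylate, and blot for thiophosphate ester. Include wild-type nuclei given analog and overexpressing nuclei given ordinary ATP. You can drop the construct if the original line labels strongly and specifically and yields known substrates.

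Because surplus enzyme can hit unnatural targets, compare candidates with phosphoproteomics of your original line after inhibition.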